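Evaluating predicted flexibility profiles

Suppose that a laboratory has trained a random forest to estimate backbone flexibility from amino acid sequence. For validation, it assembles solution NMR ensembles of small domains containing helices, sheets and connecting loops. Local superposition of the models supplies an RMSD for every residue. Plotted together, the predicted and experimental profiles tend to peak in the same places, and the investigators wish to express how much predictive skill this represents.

Matching peaks may show only that the forest recognizes loops. Skill should therefore be measured against a baseline that orders residues by predicted secondary structure, with coil above strand and strand above helix. For every domain, calculate each method's Spearman correlation with RMSD, assigning mean ranks to ties. Apply a Wilcoxon signed-rank test to the paired differences, and accept the forest as better only if they significantly favour it. Judge the absolute correlations against roughly 0.7, which is about what a simulator supplied with the structure can achieve.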